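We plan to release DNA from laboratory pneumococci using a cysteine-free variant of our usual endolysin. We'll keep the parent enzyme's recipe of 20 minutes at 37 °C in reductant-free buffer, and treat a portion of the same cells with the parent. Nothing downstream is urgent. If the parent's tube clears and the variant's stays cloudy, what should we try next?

Resistant cells are the obvious suspect, but the parent's clear tube would acquit them.

Look instead at the incubation, which you inherited from a more robust reagent. Delayed output and zero output are indistinguishable if you stop early. Plant scientists meet this when working bioplastic genes yield no detectable polymer at the time that fluorescent reporters peak, probably because the product accumulates slowly.

Your cloudy tube would be that early harvest, and you might discard a usable enzyme. Cysteine mutants of a pneumococcal endolysin can spend an hour doing little before rapid lysis begins, although yours may differ.

Try more time first. Follow turbidity at the same dose for at least three hours, beside enzyme-free cells, since pneumococci also clear by themselves. A delayed variant should drop well below that control. Note the lag and the maximal rate separately, then set your extraction time by when the curve levels off.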